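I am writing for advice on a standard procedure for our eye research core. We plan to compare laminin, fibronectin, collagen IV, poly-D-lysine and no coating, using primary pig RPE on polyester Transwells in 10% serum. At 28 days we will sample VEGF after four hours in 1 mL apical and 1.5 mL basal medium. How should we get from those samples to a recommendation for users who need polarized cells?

The most important addition is a direct look at membrane polarity. With these cells and conditions, four-hour VEGF is roughly balanced on laminin and reversed on poly-D-lysine, yet bestrophin-1 (BEST1) is basolaterally enriched on all five surfaces. Uncoated inserts show basal VEGF bias more often, so your samples alone could lead you to reject useful coatings.

1. Prepare the laminin inserts with 100 µL/cm² of a 20 µg/mL solution. Add a second laminin group that starts in 10% serum and changes to 5% after three days. Somewhat more cultures survive in 5%, but seed spares because about one in five won't reach confluence.

2. Record transepithelial resistance and morphology. The serum reduction roughly triples day-28 resistance on laminin. Compare groups within a run, since resistance in 10% can itself differ threefold between runs.

3. Collect VEGF as planned, and convert to amounts. Your ratio is (basal concentration × 1.5 mL) ÷ (apical concentration × 1 mL), so matching concentrations give 1.5.

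4. If the ratio remains flat, try a 24-hour collection alongside the short one on the same coated and uncoated inserts. It may not restore the bias. The coating might bind VEGF, four hours might be too brief, or secretion might truly be less basal.

5. Before excluding any surface, cut 10 µm cryosections, stain for BEST1 and image at 63×. Compute (basolateral intensity/area) ÷ (apical intensity/area), and read values over one as basolateral enrichment. Include the 5% group, for which localization is still an open question.

6. Show BEST1 and VEGF together. The staining index separates few surfaces and is not a proven improvement for ranking them, so bring resistance and morphology into the choice.

Write laminin with the day-three serum reduction into the procedure as your default, and release it to users once its sections show basolateral BEST1.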